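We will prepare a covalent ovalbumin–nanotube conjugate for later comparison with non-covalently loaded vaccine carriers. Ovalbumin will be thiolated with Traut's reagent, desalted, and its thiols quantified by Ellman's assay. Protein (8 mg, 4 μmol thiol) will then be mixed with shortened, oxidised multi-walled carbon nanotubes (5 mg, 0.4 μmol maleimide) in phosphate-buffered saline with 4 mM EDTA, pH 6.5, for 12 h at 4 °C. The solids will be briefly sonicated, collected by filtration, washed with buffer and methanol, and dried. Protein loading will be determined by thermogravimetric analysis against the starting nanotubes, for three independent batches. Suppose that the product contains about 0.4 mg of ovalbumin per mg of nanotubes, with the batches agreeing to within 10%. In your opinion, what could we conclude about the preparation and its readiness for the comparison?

Your loading corresponds to about 2 mg of ovalbumin on 5 mg of nanotubes, or a quarter of the input. That is roughly 0.045 µmol of protein against 0.4 µmol of maleimide, so covalent attachment could account for it. The linker itself contributes only a few percent of the nanotube mass and cannot explain the gain.

The difficulty is that adsorption could account for it too. Oxidised nanotubes bind proteins strongly, and at a rough 200 m²/g and 1–3 mg of protein per m², a monolayer would give 0.2–0.6 mg/mg with no coupling at all. Buffer will not reliably strip that layer, and methanol may denature the protein and leave it stuck. Thermogravimetry counts both forms alike, and adsorption can be just as reproducible as coupling.

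Your thiolation figure also deserves a look. It implies about 22 thiols per ovalbumin, which has 20 lysines and four free cysteines. Either modification is nearly exhaustive or residual reagent has inflated the Ellman's reading. Heavy modification would favour disulfide-linked aggregates that collect on the filter, and could alter epitopes.

You could conclude that you reproducibly make a material carrying about 0.4 mg/mg of protein, but its covalent fraction is unknown, so it is not yet ready for the comparison. Run the same thiolated protein with nanotubes whose maleimides have been quenched, plus a filtration control without nanotubes. Then extract both nanotube preparations with hot SDS and a reducing agent and measure the protein retained. Retention clearly above the quenched control would support covalent attachment. I would also confirm antibody recognition after washing and drying.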